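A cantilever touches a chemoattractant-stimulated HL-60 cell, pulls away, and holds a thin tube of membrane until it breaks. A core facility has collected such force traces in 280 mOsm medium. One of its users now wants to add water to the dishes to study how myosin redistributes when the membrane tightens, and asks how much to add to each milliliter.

Conservation of solute gives C₀V = C(V + W), so reaching osmolarity C from C₀ requires water W = V(C₀/C − 1). This fixes the osmolarity only. Because cells compensate, tension must be obtained separately.

A tube of radius r, bending rigidity B and apparent tension T has energy per unit length πB/r + 2πrT. Minimizing over r gives the holding force, F = 2π√(2BT), which appears as the step at breakage. Hence T = F²/(8π²B), with B assumed constant near 2.7 × 10⁻¹⁹ J.

An unchanged force therefore means unchanged apparent tension, however much water went in. With 1 mL added (140 mOsm), expect polarized cells still near 70 µN/m. With 3 mL (70 mOsm), expect about twice that tension and no polarity.

Test doses across this interval at constant chemoattractant, pairing each cell's baseline with a reading five minutes after dilution. Count only single tethers that rupture within 15 seconds. Recommend the lowest volume producing a consistent increase. This local check matters because the threshold is unknown, small rises may escape detection, and laboratories report differing responses.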